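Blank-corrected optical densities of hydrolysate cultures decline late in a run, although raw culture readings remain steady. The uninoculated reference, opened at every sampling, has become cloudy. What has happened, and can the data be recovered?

The reference has most likely become contaminated through repeated opening. As its turbidity rose, you subtracted an ever larger blank from steady culture readings, creating an apparent decline. The data are very probably recoverable, because the raw readings are unaffected by the faulty blank.

The main alternative is precipitation, since hydrolysates can throw down lignin-derived material or salts during incubation. Examine the reference by phase contrast at 400 to 1,000 times magnification and streak it on a rich agar. Cells or colonies indicate contamination, while amorphous particles or crystals with no growth point to precipitate. An unopened portion of the same medium that stayed clear at the same temperature also supports contamination.

To recover the curves, first plot the reference readings against time and find where they began to rise.

- If it was contaminated and the early readings were stable, subtract their mean from all the raw culture readings. This assumes that the background stayed constant. Some microbes can lighten hydrolysate, making growth read low against any uninoculated blank. Yours may not, so compare a late culture supernatant with the early reference readings.
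- If the medium also darkens with time, incubate fresh sterile medium from the same batch under identical conditions and use its time course as the blank. Cell-free supernatants from saved samples also correct for color, though not for particles, and are the blank to use if the cells lightened the medium.
- If it was precipitate, the cultures may contain a different amount, so neither blank is fully reliable. Keep the early data, treat the late values as approximate, and check them against cell counts or sugar consumption where samples remain.

Check the cultures by microscopy and streaking as well, since they were opened just as often. If they are pure, report the corrected curves and state how the blank was replaced. Any mixed culture should be repeated, because changing the blank cannot fix that.

Next time, prepare a separate sealed blank for each sampling and incubate these alongside the cultures. Zero the instrument on water and record culture and blank readings separately, so that a drifting blank is obvious at once. If precipitate was responsible, filter the hydrolysate after pH adjustment and an overnight stand.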